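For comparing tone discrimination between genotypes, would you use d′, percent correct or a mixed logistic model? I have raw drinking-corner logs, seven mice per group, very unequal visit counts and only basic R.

I'd use a mixed logistic model for the genotype test and plot each mouse's d′ alongside it. The model handles unequal visit counts, while percent correct confounds discrimination with willingness to drink.

Make one row per visit, with mouse, genotype, day, duration, tone (safe or punished) and whether it nosepoked. Drop visits without a tone and use the same training stage for everyone.

Mice often dart through without trying to drink, which lowers apparent discrimination. If safe-visit durations show a distinct brief, pokeless peak, exclude it with one cutoff, regardless of tone or response. Report results both ways, since some quick exits are real avoidance.

With lme4 loaded, run:

m <- glmer(poke ~ genotype * tone + (1 + tone | mouse), family = binomial, data = d)

In summary(m), the interaction tests whether discrimination differs between genotypes. Keep the random tone slope, or thousands of visits will give you false confidence. Adding link = "probit" inside binomial() puts the tone effect in d′ units.

With fourteen mice, the p-values run somewhat optimistic, so check with a Welch t-test on per-mouse d′, calculated as qnorm(hit rate) - qnorm(false alarm rate). Hits are pokes on safe visits and false alarms are pokes on punished ones. Compute each rate as (pokes + 0.5)/(visits + 1) to avoid infinities. This is also a publishable fallback if the model won't converge.

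Score pokes rather than licks, since licking depends on the door opening.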